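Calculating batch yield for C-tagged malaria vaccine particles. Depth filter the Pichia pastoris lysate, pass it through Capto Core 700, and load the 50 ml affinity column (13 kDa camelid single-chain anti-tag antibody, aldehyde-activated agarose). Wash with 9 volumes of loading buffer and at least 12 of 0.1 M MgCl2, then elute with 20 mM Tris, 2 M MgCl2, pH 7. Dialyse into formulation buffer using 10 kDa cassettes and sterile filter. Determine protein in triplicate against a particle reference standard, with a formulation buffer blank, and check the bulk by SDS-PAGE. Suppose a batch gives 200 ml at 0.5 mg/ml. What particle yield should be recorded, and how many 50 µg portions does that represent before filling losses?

Record 100 mg of particles, equivalent to 2,000 portions of 50 µg before filling losses.

The yield is 200 ml × 0.5 mg/ml = 100 mg, and 100,000 µg ÷ 50 µg = 2,000. Each portion is 0.1 ml of bulk.

This treats the measured protein as particle protein, which is reasonable after Capto Core polishing, tag-specific capture and more than 20 column volumes of washing. Any antibody shed from the column could be partly retained by the 10 kDa cassettes and counted as product. However, it is covalently coupled, and neutral MgCl2 elution should release only traces. A full milligram would have to leach and survive dialysis to shift the yield by even 1%, and contamination large enough to matter would show near 13 kDa on the gel.

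Dialysis removes the elution salt, the blank accounts for the formulation buffer, and the particle standard matches the assay response to the product. The measurement follows dialysis and sterile filtration, so those losses are already included and the 100 mg needs no correction.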